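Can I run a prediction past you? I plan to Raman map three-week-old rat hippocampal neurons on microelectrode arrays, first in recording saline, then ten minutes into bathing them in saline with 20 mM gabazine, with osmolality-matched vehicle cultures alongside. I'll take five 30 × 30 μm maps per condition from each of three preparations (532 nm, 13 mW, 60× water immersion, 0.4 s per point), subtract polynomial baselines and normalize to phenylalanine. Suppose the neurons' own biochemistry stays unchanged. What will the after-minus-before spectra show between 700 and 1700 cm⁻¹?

Let's start with what cellular Raman processing assumes. It suits cells in simple saline, where the background is broad and the sharp peaks belong to the cell. Our neurons are thin, so the focal volume includes bath, and that bath now contains a conjugated aromatic compound.

Is there enough to matter? At the usual 20 μM, gabazine would be invisible. At 20 mM, it approaches the concentration of cellular phenylalanine residues, roughly tens of millimolar, and its conjugated rings should scatter strongly. Polynomial subtraction leaves narrow peaks intact, normalization merely rescales them, and our osmolality control contains none of them. Any drug signal near 1003 cm⁻¹ would also inflate our denominator, creating false losses elsewhere.

So we should expect a positive gabazine spectrum in the difference, probably strongest around 1600–1650 cm⁻¹, with other bands roughly around 1150–1350 and 800 cm⁻¹. These could pass for protein or nucleic acid changes, while the vehicle difference stays nearly flat. We should first check whether 20 μM was intended, since that already blocks GABA-A receptors. If we need 20 mM, we should record cell-free drug solution at the same focal height and fit it out before normalizing, or wash before mapping.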